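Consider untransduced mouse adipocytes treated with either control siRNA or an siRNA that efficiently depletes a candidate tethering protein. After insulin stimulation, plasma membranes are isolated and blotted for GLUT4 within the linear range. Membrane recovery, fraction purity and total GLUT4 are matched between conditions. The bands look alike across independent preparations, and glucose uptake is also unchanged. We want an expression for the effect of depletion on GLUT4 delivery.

Let band intensity be B = kS, where S is plasma membrane GLUT4 and k combines recovery and detection. With k matched, B(knockdown) / B(control) = S(knockdown) / S(control).

Had the signal come from a tagged transgene, S would describe the reporter, which can miss knockdown effects on native GLUT4 and would need checking against parental cells. These adipocytes are untransduced, so S already describes the endogenous protein. We therefore use the ratio directly, with a confidence interval across preparations. A value near one indicates no detectable effect at this depletion, consistent with the uptake data.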